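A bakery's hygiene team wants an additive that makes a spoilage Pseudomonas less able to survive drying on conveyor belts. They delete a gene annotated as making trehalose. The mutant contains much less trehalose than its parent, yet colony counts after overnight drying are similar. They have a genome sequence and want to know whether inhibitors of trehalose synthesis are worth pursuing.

**Does this rule out the enzyme family?**
No. A paralog contributing little trehalose could control survival.

**Why would a minor contributor matter?**
Output need not predict function. In Acinetobacter baumannii, removing the polyphosphate kinase PPK1B depletes polyphosphate without reducing biofilm, and removing PPK1A does the opposite. Labs report mixed results, so the team must check its own organism.

**What should they do?**
They should find all trehalose-producing enzymes by protein similarity and measure trehalose and survival in each mutant, including those with normal trehalose. If all survive normally, they should test combined deletions.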